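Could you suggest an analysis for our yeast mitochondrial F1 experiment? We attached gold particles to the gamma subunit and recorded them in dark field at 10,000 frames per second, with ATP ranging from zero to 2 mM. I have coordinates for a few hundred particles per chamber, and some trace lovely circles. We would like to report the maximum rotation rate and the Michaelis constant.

Start from all single particles. Those lovely circles may be a slow minority, which can depress Vmax without disturbing Km or fit quality.

Compute each track's two-sided power spectrum from x + iy, calling the motor's direction F and the opposite direction R. Excluding slow drift, accept particles whose sum(F − R)/sum(F + R) reaches 0.15, ring or no ring. Raise that threshold until your zero-ATP chamber yields almost none.

Take speed from the center of a Gaussian fit to F − R, because counting turns by angle undercounts in noisy tracks. Then average by concentration and fit your kinetics.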